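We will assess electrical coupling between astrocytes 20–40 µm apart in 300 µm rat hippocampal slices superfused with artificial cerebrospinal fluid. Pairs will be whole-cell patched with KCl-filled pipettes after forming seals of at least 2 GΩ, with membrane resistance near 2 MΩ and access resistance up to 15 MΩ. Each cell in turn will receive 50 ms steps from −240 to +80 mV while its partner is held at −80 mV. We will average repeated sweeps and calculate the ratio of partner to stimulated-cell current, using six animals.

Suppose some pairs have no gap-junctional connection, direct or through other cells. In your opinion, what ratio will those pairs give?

My starting expectation is zero, so I'll ask how an unconnected pair could look coupled despite good seals and clean averages. The currents are large: 160 mV across about 17 MΩ drives roughly 9 nA, which must leave through the tissue and bath. Anything this does to the partner is locked to the step and survives averaging.

First I'll estimate the extracellular voltage. With tissue resistivity around 3 Ω·m, a point source 30 µm away gives a transfer resistance of roughly 8 kΩ. A sound shared bath electrode adds perhaps a few kilohms. That makes about 0.1 mV, driving around 6 pA through the partner's 17 MΩ, for a ratio below 0.1%. It has the same sign as junctional current and appears in both directions. To reach even 1%, however, I would need about 170 kΩ of shared resistance, which suggests a faulty reference electrode.

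Then there is potassium. Passing 9 nA for 50 ms moves about 5 fmol. In roughly 10–15 pL of extracellular space around one astrocyte, that changes potassium by a few tenths of a millimolar and its equilibrium potential by about 3 mV. If the partner felt all of this, the ratio would approach 2%. But astrocytes occupy largely separate territories, and potassium spreads only about 10–15 µm in that time. I would expect the partner to feel perhaps a tenth, adding roughly 0.2% that builds during the step.

I therefore expect unconnected pairs to give a ratio close to zero, roughly 0.1% early in the step and perhaps a few tenths of a percent by its end. That is well below the several percent plausible for well-coupled neighbours. I would measure just after the capacitive transient and would not count a tiny response as coupling merely because averaging resolves it.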